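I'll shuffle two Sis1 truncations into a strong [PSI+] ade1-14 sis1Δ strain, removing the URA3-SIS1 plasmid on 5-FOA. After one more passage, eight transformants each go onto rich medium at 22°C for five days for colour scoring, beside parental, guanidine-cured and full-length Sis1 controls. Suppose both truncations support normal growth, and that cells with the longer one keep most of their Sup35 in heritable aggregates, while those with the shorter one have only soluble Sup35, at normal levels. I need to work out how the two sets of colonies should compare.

I start from what makes the pigment. Soluble Sup35 terminates translation at the ade1-14 stop codon, so cells lack Ade1 and accumulate a red intermediate. When most Sup35 is aggregated, readthrough restores enough Ade1 to prevent this.

Could altered Sis1 uncouple colour from the prion? It could if aggregates persisted alongside plenty of soluble Sup35, or if Sup35 became scarce without aggregating. Here, though, the longer construct leaves most Sup35 aggregated, and the shorter leaves a normal amount fully soluble. A truncation would need a large, separate effect on termination or pigment formation to override that, and I see no reason to expect one, especially with normal growth.

Next I consider the 5-FOA. It selects against URA3, leaving uracil auxotrophs that grow well on rich medium, and it is not a prion-curing agent like guanidine. It could occasionally yield a respiratory-deficient clone with poor pigment, but that would appear as a small, odd isolate among eight. The extra passage also separates the selection from the scoring.

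Finally, I think about the plates. Extra adenine suppresses the red pigment, so I would use ordinary YPD without supplementation. Growth at 22°C is slower and may shift the shade slightly, but five days should be enough, and the guanidine-cured control will show whether colour has developed fully.

I therefore expect the longer truncation to give white to pale pink colonies, close to the parental and full-length Sis1 controls, and the shorter to give red colonies like the cured control. The colonies should be of broadly similar size. That difference would correctly reflect maintenance of [PSI+] with the longer construct and its loss with the shorter.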